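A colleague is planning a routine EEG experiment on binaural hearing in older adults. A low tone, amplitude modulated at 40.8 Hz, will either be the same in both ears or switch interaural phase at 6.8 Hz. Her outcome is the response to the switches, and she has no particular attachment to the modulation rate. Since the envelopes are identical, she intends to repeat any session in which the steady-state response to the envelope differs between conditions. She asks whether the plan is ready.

This rule is liable to bring people back after perfectly good sessions. At these rates, the measured envelope response is larger on average with switching than without it, despite the identical envelopes. With modulation at 81.6 Hz, no difference is detectable, so agreement becomes a reasonable check on the recording. The switching response she cares about also remains measurable. She should keep the 6.8 Hz switches, double the modulation rate to 81.6 Hz, and adopt her rule once a pilot shows envelope responses that agree and stand well above noise.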